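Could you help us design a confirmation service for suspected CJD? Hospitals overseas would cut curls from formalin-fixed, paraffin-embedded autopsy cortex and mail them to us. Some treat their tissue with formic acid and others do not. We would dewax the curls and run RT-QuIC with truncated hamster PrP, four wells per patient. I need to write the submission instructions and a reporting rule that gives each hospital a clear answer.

Most people would ask for ordinary curls, load plenty of homogenate and report any rise. Cases do amplify at 10⁻² to 10⁻³ tissue. However, in at least one assay with your tissue and substrate, some negatives give overlapping signals there, usually in a single well. You could confirm CJD in someone who never had it.

1. Put clean cutting at the top of the instructions. Hospitals must deface each block with a new blade and take curls with another new blade. Ask them to record formic acid treatment and keep the block available.
2. Request a recut, made the same way, for any suspect sample. Nobody has established why negatives react, but contamination from a microtome can react repeatedly, so rerunning a homogenate cannot rule it out. Settle this before setting a dilution, or you may dilute away weak cases needlessly.
3. Titrate known positives and dozens of negatives, matched for formic acid treatment, from 10⁻² to 10⁻⁸. Include unseeded wells, which must stay flat.
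4. Choose the single dilution with the best separation, trying 10⁻⁴ first. Dilute 10% homogenate 1:1,000 in PBS with 0.1% SDS and 1× N-2, then add 2 µL to 98 µL of reaction mix. This catches most sporadic CJD but misses some prion cases, which your negative reports should say.
5. Report a positive when at least two of four wells rise and the mean maximum fluorescence exceeds the negatives' mean plus five standard deviations at that dilution.
6. If one well rises, run four more and judge all eight. Ask for a recut if it reacts again, even when the average falls short.
7. Confirm activity seen only at 10⁻² or 10⁻³ by another method, unless you have validated that dilution.

Send out the cutting instructions now, and open the service once your dilution and threshold hold on independent positives and dozens of matched negatives.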